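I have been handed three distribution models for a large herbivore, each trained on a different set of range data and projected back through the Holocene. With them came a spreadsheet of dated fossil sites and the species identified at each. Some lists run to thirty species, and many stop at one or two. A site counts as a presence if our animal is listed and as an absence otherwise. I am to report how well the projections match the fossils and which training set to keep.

The obvious first move is to drop the short lists, since their absences mean little, and expect sharper discrimination. But that also changes which places I test. If rich sites sit mostly in predicted-suitable country, even those lacking our animal, I will discard easy true negatives along with missed presences. Specificity, AUC and the true skill statistic (TSS) can then fall while sensitivity and precision rise, all on an unchanged map. I should plan for that, and use the filter to see whether my choice of model holds. The evidence for this pattern is narrow, so I will check it here.

1. I fix each threshold on modern data and put each fossil in every time slice its date range overlaps. I confirm that no training range was drawn from these fossils.
2. I compare the share of poor and rich sites predicted suitable, separately for presences and absences. A higher share at rich absences means specificity will fall. A higher share at rich presences means sensitivity will rise.
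3. I score everything, then raise the minimum one species at a time to about five or ten, stopping if either class gets scarce. I log counts and prevalence throughout.
4. From true positives a, false positives b, false negatives c and true negatives d, I get sensitivity a/(a+c), specificity d/(b+d) and TSS, their sum minus one. Precision is a/(a+b), Sørensen is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c).
5. I rank the models within each cutoff and see whether the order persists. Rising prevalence lifts those last three scores without adding skill.
6. I favour sensitivity, F2 and Sørensen, since even long lists give uncertain absences. To catch overprediction, I check modern fit, fossil TSS and AUC, and the scores from predicting presence everywhere.

If one training set stays ahead and passes those checks, I can recommend it even while AUC slides.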